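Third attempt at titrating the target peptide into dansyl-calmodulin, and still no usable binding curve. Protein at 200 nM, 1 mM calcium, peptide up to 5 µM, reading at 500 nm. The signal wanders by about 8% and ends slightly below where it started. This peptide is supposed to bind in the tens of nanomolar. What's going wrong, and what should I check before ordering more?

My best bet is that the calmodulin is either already occupied or being lost to the walls, or that little peptide is reaching it. A flat trace with a slight fall looks like dilution and bleaching alone. Binding usually brightens dansyl-calmodulin substantially, and yours should saturate just above 200 nM peptide.

The quickest test is to scan fresh protein from 400 to 600 nm, exciting at 340 nm, first in 0.1 mM EGTA, then with 1 mM calcium, then with 1 µM of a known binder such as M13 or melittin. Calcium should raise and blue-shift the emission, and the binder should raise it further.

- If both work, suspect your peptide stock, which is where I'd look first. Spin it, measure the concentration by absorbance if it has tryptophan or tyrosine, and confirm the mass. Basic peptides stick to surfaces, so add from a concentrated stock in low-binding tubes. Check the final pH too, since residual TFA can overwhelm weak buffer.
- If the signal is weak or drifts without additions, suspect adsorption or bleaching. Try 50 mM HEPES at pH 7.5, 100 mM KCl and 0.01% Tween 20, and close the shutter between readings. Keep added volume below 5% and run a buffer-only titration.
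- If the signal is strong but neither addition changes it, the protein is damaged or poorly labelled. Desalt it to remove free dye and retest before replacing it.

If everything passes, your peptide may bind without changing the signal at 500 nm. Compare whole spectra, then run a native gel with calcium, using about 10 µM unlabelled calmodulin with and without twofold excess peptide. A shift means you need another readout, such as peptide tryptophan fluorescence or competition against the known binder. Without one, compare your peptide's boundaries and end capping with the published version before reordering.

Once it works, drop to 20 to 50 nM protein and fit the quadratic binding equation, because 200 nM will mostly report stoichiometry.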